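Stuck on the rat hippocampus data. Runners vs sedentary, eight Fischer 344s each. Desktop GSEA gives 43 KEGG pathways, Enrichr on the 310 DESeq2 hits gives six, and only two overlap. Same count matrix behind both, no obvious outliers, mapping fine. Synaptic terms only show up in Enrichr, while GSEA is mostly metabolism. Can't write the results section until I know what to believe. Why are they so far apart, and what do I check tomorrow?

Most likely Enrichr's background is inflating the synaptic terms, while GSEA is detecting small, coordinated metabolic shifts that miss your DESeq2 cutoff. Against a genome-wide background, almost any list of hippocampal genes looks synaptic. The gap between 43 and six may also reflect different thresholds and redundant pathways.

I would check in this order.

1. Rerun Enrichr with your own background, using all genes with a non-missing DESeq2 adjusted p-value. Test up and down genes separately as well as together. If the synaptic terms vanish, they reflected the tissue. If they survive only in the combined list, they may contain changes in both directions, which GSEA detects poorly.

2. Match the thresholds and libraries. GSEA's summary counts sets at FDR 0.25, so recount at 0.05 and use adjusted p-values in Enrichr. Use the same KEGG release and rat ortholog mapping, because MSigDB's legacy KEGG collection lacks several synapse pathways found in Enrichr. GSEA may never have tested yours.

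3. Compare the leading edges of the metabolic hits. Oxidative phosphorylation and the Parkinson's, Alzheimer's and Huntington's sets share many respiratory chain genes, so several hits may be one finding.

4. Plot those genes for each rat. A shift across most runners is convincing, whereas one that tracks RNA integrity, dissection day or choroid plexus markers such as Ttr needs that factor added to the model, followed by preranked GSEA.

5. Confirm that GSEA received normalized counts with low-count genes removed, since DESeq2 takes raw counts and GSEA will not normalize them. With eight animals per group, 1,000 phenotype permutations is usually appropriate. Inbred rats can have low dispersion, though, which lets a few abundant, changed genes score high enough to make a set falsely significant. If your dispersions are mostly below 0.1, plot signal-to-noise against mean count. If the spread keeps widening beyond a few tens of reads, use preranked GSEA with classic (unweighted) scoring.

If the picture is still unclear, or you switch to preranked GSEA, which ignores gene correlation, run camera in limma on the same gene sets as a cross-check. For the results section, report the surviving GSEA hits as a few themes with NES and FDR, and include the synaptic terms only if they survive the corrected background. The two lists do not have to agree.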